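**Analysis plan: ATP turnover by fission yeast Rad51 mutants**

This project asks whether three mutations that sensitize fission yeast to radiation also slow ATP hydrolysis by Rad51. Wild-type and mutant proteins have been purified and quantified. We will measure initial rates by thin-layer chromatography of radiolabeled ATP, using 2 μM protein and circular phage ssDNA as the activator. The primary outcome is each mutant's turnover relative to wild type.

The customary design would give every protein a single generous dose of DNA to guarantee binding. We will not rely on it, because it assumes a plateau. Human RAD51 slows once ssDNA exceeds an optimum, and its variants need not slow proportionally. One with little more than half the normal turnover can therefore appear unaffected. That evidence concerns the human protein, so we will determine whether ours declines or simply levels off.

Each protein will be assayed at 1 mM ATP with 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides. This series brackets the stoichiometric point of 6 μM, or 3 nucleotides per protomer. We will plot absolute turnover against the ratio and record the height and position of each maximum.

If the maxima coincide in position, the primary comparison will use that ratio. A reduced maximum that further DNA cannot restore will count against weak binding as the explanation. A maximum displaced toward more DNA will prompt a protein concentration check, an independent binding assay and reporting of the complete curves.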